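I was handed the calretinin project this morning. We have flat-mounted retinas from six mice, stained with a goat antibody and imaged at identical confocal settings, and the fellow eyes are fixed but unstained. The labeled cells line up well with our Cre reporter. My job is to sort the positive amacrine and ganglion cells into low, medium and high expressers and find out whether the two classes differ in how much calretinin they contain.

I could set cutoffs today, but what would they mean? The reporter tells me that the right cells are labeled. It doesn't tell me that equal concentrations look equally bright in both classes. If calcium binding, a partner or fixation hides the epitope in one class, I will call it low in all six mice, whatever percentiles I choose. Reporter brightness won't help, since a separate promoter drives it after recombination. What I really need is another antibody's ranking of the same cells.

First, I'll co-stain the fellow eyes with the goat antibody and a rabbit one, preferably against another epitope. I'll titrate both, stain with each alone to catch competition, and exchange fluorophores to exclude channel effects.

Next, I'll draw somata from an independent marker, so that calretinin brightness doesn't decide the outlines, and identify ganglion cells with RBPMS. Each cell gets two background-subtracted means, A and B.

For cells well above background, I'll take d = log2(A/median A) − log2(B/median B), with medians from their own field. I'll plot d against class and soma size and calculate confidence intervals across mice. Classes one unit apart would mean that my reagents disagree twofold about their relative levels. I won't settle for a good overall correlation, which could conceal a rare discordant type.

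Then I'll bin the cells once per antibody, cross-tabulate the bins, and run the amacrine versus ganglion comparison twice. I'll believe a difference that points the same way both times and is large relative to the disagreement, though that won't prove linearity.

If the answers conflict, I won't average them or pick the stronger stain. I'd need an endogenous tag or mass spectrometry of sorted cells, with transcripts as indirect support. Until then, I'll write "less intensely labeled," specify the reagent, and say that detection could be responsible. These precautions are reasoned, and they haven't been validated as a protocol.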